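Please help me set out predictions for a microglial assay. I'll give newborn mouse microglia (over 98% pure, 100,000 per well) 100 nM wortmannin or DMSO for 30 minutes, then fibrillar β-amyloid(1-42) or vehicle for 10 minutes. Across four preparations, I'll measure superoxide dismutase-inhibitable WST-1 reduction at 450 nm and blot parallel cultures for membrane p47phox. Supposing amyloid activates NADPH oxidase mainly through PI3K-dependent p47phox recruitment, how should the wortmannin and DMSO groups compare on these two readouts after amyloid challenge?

Both readouts should be substantially lower with wortmannin. In DMSO-treated cells, amyloid should raise superoxide dismutase-inhibitable WST-1 reduction and membrane p47phox above the vehicle baseline. With wortmannin, both rises should be largely blocked, leaving values near or somewhat above those of unchallenged cells.

PI3K generates 3-phosphorylated lipids that promote p47phox phosphorylation and membrane docking. Without that recruitment, the oxidase assembles poorly at gp91phox and p22phox, so less superoxide reaches the extracellular WST-1. Total p47phox should be unchanged over such a short period, because the protein simply stays in the cytosol.

Wortmannin is unstable in culture medium, which might suggest that inhibition could fade before the challenge. However, it binds PI3K covalently within minutes, 100 nM is well above its low-nanomolar IC50 for class I enzymes, and the cells will replace little enzyme in 40 minutes. The block should therefore last throughout your assay.

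Compare the amyloid-minus-vehicle increase between pretreatments within each of the four preparations. A small residual response would fit a pathway that is mainly, but not wholly, PI3K-dependent.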